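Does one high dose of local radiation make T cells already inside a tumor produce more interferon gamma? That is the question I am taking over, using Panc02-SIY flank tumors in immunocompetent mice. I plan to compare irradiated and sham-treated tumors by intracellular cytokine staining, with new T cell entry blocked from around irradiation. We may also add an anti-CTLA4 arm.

Simply injecting cells may leave me short of tumors. If so, I can suspend CD8 restraint with a validated depleting antibody: 200 µg intraperitoneally, just on day 0, alongside 2.5–5 million tumor cells. In an antigenic pancreatic model of this kind, all the mice then develop tumors, and CD8 cells return by approximately three weeks. That infiltrate makes more interferon gamma after high-dose radiation, and growth is controlled even with new entry blocked.

I mustn't mistake that function for a normal response. Briefly blocking immunity at implantation prevents cures by radiation plus anti-CTLA4 in some models, including when therapy follows anti-CD8 before counts rebound. At three weeks, it's a risk rather than a known failure. So our anti-CTLA4 arm would need undepleted mice treated identically at comparable tumor size, plus CD103 staining of SIY-specific CD8 cells in both sets of tumors.

I'll use undepleted mice if take allows. Failing that, I'll run an isotype-controlled pilot, bleeding near day 3 and weekly, and book irradiation for week three once it shows better take, depletion and near-complete recovery.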